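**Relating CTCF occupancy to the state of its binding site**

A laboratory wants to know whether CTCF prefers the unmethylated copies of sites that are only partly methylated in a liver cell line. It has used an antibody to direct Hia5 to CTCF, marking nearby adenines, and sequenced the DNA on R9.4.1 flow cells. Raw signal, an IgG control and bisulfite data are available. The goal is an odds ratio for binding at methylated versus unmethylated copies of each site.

The odds ratio is meaningful only if CpGs are read equally well on bound and unbound molecules. Megalodon's all-context model conveniently reports both marks, but it loses much of its CpG accuracy near 6mA. Its errors would fall mainly on the bound copies and distort the association. Call CpGs with Nanopolish or nanoHiMe, whose hidden Markov models tolerate the label, and score adenines separately.

1. Basecall with Guppy's standard high-accuracy model, then align with minimap2.
2. Run `nanopolish index` followed by `nanopolish call-methylation`, or run nanoHiMe. Either gives a log-likelihood ratio, LLR = ln[P(signal | methylated) / P(signal | unmethylated)].
3. Classify CpGs as methylated at LLR ≥ 1.5 and unmethylated at LLR ≤ −1.5. Leave the remainder out of all fractions. Tightly clustered CpGs receive a single call.
4. Score 6mA with nanoHiMe in windows of about 50 bp. Narrower windows are less accurate, and single adenines are not resolved. Window averages of Megalodon's adenine probabilities are a workable substitute.
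5. Try a range of 6mA cutoffs, taking a nanoHiMe LLR of 32 as a stringent start. At each, divide the fraction of positive windows within CTCF peaks by the corresponding IgG fraction. Choose a cutoff that gives good enrichment while retaining enough signal.
6. Match the two outputs by read identifier and position. At each site, tabulate labelled and unlabelled molecules against CpG state to obtain the odds ratio.

Before interpreting it, compare the CpG fractions with bisulfite values inside and outside peaks separately, using both correlation and mean signed difference. Good overall agreement can conceal trouble at peaks, and the direction of any bias cannot be assumed.

Support for this choice of caller is limited, comes from nanoHiMe's developers and concerns one Megalodon model. It does not extend to R10, Dorado, Remora or CpG-specific neural models.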